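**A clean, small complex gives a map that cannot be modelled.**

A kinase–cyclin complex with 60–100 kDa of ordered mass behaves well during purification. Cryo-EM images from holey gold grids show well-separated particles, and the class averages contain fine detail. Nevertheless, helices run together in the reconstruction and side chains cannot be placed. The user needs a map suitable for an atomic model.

The usual response is to optimise the ice and collect more, perhaps with tilt, but this can leave the particles all facing one way. Such complexes probably adhere to the air–water interface by one face, smearing the map along that view. Tilting a single view by θ samples only sin θ of Fourier space, or half at 30°. If your angular plot shows a dominant view, correct the sample.

1. Obtain the 21-residue additive peptide resembling cyclin B1's amino terminus. It has five lysines, interspersed aliphatic residues, no aromatics and a net charge near +4. Regard substitutes as untested.
2. Prepare protein at about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Working on ice, add any ligand, set aside a control portion, and **add peptide to 200 µM** in the remainder.
4. Load 4 µL onto plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity. Plunge after a 1–2 second blot.
5. Record at least 500 movies, running 2D classification and 3D refinement live. Judge angular distribution and directional resolution against the control. **Continue only if coverage is broad and the density is free of streaks.**
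6. Acquire the main data at 300 kV, using roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies.
7. Examine leftover density for bound additive, especially where substrates dock.

Should the bias remain, consider deleting flexible domains, then turn to tilt or detergent, which often needs several times more protein. Omit the peptide for constructs whose views are already adequate.

The additive has had little testing. It may compete for the interface, but its mechanism, best dose and advantage over other remedies are unproven, so let your control show whether it helps.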